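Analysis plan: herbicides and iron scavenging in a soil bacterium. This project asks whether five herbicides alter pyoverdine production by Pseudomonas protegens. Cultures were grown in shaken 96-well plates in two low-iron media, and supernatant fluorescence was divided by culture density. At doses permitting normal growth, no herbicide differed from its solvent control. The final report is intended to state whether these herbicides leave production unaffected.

Every culture grew in a well, where restricted oxygen can lower control production and conceal even large inhibition. Because this is unconfirmed for this species, we will check directly. Each herbicide will be retested in flasks filled to one-tenth of their volume at 180 rpm, beside matched plates, with separate solvent controls and three biological replicates. Within each format, we will calculate the treated/control ratio of blank-corrected fluorescence per unit density. We will report no substantial effect only if both confidence intervals exclude a meaningful change. If the formats disagree, we will report both.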